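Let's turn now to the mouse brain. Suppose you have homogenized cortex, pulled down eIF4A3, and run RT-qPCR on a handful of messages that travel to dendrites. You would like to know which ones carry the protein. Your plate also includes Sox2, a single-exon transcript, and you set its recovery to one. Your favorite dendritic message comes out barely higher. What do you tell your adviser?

Say that you can't tell yet, because both might be bound. In human cells, eIF4A3 and Casc3 crosslink weakly to intronless RNAs as a class, so dividing by one can cancel real signal. Run matched IgG on the same homogenate. Then, for each amplicon, divide the fraction of input recovered with your antibody by the fraction recovered with IgG. Do that for Sox2 too. Could it be clean in cortex? Certainly, since labs get mixed results with intronless transcripts. But first show that it stays near IgG and doesn't fall when eIF4A3 is depleted.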